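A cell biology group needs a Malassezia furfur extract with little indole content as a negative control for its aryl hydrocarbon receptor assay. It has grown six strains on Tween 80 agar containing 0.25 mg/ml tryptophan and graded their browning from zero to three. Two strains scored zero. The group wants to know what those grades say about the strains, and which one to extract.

Start from how a grade arises. Roughly, colour = background + biomass × pigment per cell.

The last term depends jointly on strain and medium. It is highest when tryptophan supplies the nitrogen alongside separate carbon, and sulfate or sulfide promotes it. Strains respond differently to a given base, so its effect does not cancel when they are compared. A zero on Tween 80 agar at this dose can therefore mean either low capacity or an unsuitable medium. Missing sulfur is a plausible but unproven reason.

To separate these possibilities, change the base. Grow all six on peptone-free mDixon with 0, 0.1, 0.25 and 0.5 mg/ml tryptophan at 30 °C, reading on days 4 and 8. Give pale strains about ten days on a sulfate-containing glucose, salts and lipid medium. Browning on either disqualifies a control.

Next remove background and biomass. In week-long liquid cultures, divide blank-corrected supernatant OD400 by culture OD600.

Finally, colour does not capture every indole. Choose a strain that grows comparably, stays pale twice and gives little reporter activity when cultures with and without tryptophan are compared.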